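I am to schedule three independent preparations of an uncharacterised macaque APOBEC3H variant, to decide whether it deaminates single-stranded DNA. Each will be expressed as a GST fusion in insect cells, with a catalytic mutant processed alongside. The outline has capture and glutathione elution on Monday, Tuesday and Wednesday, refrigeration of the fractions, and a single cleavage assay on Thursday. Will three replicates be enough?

Contaminating host activity is the obvious worry, but the parallel mutant preparations should expose that.

What bothers me more is that every replicate goes through the same release and storage before anyone measures anything. If handling disables a delicate enzyme, repetition just reproduces the damage. Three blank eluates would agree beautifully, and I might label a working variant dead.

I have a specific reason for suspicion. GST-tagged human APOBEC3H haplotype I from insect cells can lose all detectable activity on leaving glutathione resin, although it works while bound. Nobody knows why, and it is only one construct, so I can't assume that the macaque protein follows suit. The human fusion also fades on beads at 4°C, which puts me off waiting until Thursday.

I'll keep three preparations, but assay each on freshly washed beads on its day of capture. Each reaction gets 18 µL of 50% slurry and 2 µL of 1 µM substrate, kept suspended for two hours at 37°C. From the first batch I'll also elute a portion and test it alongside, matching protein amounts on a stained gel. Product only with beads would point to loss during elution, and I won't score any preparation as inactive from its eluate.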